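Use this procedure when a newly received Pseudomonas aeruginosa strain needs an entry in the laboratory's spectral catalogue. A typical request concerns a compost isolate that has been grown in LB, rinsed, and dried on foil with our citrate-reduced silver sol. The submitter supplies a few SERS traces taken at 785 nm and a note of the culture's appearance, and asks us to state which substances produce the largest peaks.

Do not assume that rinsed cells give only purine signals. Rinsing takes away the medium, but most cells die as the drop dries and apparently discharge their contents onto the silver. Pyocyanin, although normally secreted, can then be the main contributor.

1. Set up cultures at optical density 0.15, so that growth timing is comparable between runs.
2. Take early exponential, late exponential and stationary samples, at around 3, 6 and 24 hours. This matters most, because pyocyanin may overwhelm the middle sample and barely register in the other two, even once the LB is blue-green. Never assign peaks from the flask's appearance.
3. Standardise each sample to optical density 0.3 and verify by colony counts. At high loading, strong adsorbers probably crowd others off the silver, which no later scaling will reverse.
4. Rinse the cells from 1 mL three times with water to remove LB. Combine them with 80 µL of sol and leave 10 µL drops on foil for 90–180 minutes, keeping the time constant because release appears to happen here.
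5. Probe the dried ring with a beam roughly 60 µm wide, or average many points, to smooth local variation.
6. Overlay each entire trace on standards prepared with the same sol, since quoted positions are only guides. Look near 1350, 1560 and 1600 cm⁻¹ for pyocyanin, and near 663, 735 and 799 cm⁻¹ for guanine, adenine and uracil respectively.
7. Measure plain sol, sterile LB and the filtered third rinse, because medium can imitate bacteria. Include supernatant from cells and sol that were never dried. Peaks seen solely in dried cells point to release during drying.
8. Acquire triplicates on three different days and catalogue a harvest time that reliably shows the required features. Late exponential samples are often steadier than stationary ones.

Support for this picture is limited, and the pigment's location inside cells has not been shown directly. Some isolates give nucleobase bands instead, so repeat the series whenever strain, medium or inoculum changes. Do not carry the timing over to liquid samples or other substrates.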